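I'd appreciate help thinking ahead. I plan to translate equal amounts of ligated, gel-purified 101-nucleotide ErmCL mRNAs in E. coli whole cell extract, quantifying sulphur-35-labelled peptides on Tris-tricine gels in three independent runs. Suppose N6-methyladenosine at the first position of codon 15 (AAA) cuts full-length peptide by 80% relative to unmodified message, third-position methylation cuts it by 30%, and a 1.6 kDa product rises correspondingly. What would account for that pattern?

That pattern would mean ribosomes are stalling at the methylated codon, much more strongly when the methyl group is at the first position.

A ribosome waiting with codon 15 in its A site carries 14 residues, roughly 1.6 kDa, which appear as free peptide once hydrolysed from the tRNA. N6-methyladenosine can still pair with uridine, but only with its methyl group in an unfavourable orientation. The weaker codon–anticodon pairing makes lysyl-tRNA more likely to be rejected. The ribosome checks the first base pair strictly and is more tolerant at the wobble position, which fits 80% versus 30%.

Could the methylated messages simply decay faster in the extract? General loss of template would reduce peptide synthesis overall, whereas you would see a discrete product, of the size predicted by the modified site, rising as full-length peptide falls. Ribosomes are therefore still loading and translating as far as that codon, so faster decay is a poor explanation. The result would support position-dependent inhibition of decoding, leaving a truncated 14-residue peptide.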